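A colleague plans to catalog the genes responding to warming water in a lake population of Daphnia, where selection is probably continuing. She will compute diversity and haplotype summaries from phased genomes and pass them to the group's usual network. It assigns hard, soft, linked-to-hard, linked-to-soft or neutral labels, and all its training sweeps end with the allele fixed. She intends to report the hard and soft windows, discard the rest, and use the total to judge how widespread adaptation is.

A catalog made this way could understate adaptation and file real targets as mere neighbors of selection. On simulated mosquito data, such a network detects only about a fifth of partial hard sweeps, even when they are perfectly centered. Most come out as linked, and few as soft. That would make sense if one common haplotype among diverse others looks to the network like the shoulder of a finished sweep.

Experience is mixed from one lab to another, so she should find out what her own model does. Under the lake population's history, she should simulate a few hundred centered hard sweeps at each final frequency of 0.3, 0.6 and 0.9. Completed sweeps and neutral windows will serve as controls.

If wrong labels are common, she should expand training to nine classes by adding partial hard, partial soft and a linked version of both, drawing final partial frequencies from 0.20 to 0.99. She should build the catalog from that model, partial calls included, if it finds more held-out sweeps while false positives and accuracy on the original classes stay about level.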